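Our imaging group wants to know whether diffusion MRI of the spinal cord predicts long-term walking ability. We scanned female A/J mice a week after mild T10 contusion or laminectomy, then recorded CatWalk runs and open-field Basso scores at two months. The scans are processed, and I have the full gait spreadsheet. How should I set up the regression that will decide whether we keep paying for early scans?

The usual first move is to regress regularity index or print position on the MRI value. That could make you abandon a useful scan. A/J mice look uncoordinated on both measures without any injury, with regularity around 50%, so the variation you would be predicting may have little to do with the lesion.

Settle the response variable first. Specify girdle support, meaning the percentage of analyzed time when only the forepaw pair or only the hindpaw pair touches the glass. Name four-paw support as secondary. These can pick up altered weight distribution despite an erratic step sequence.

Before looking at the scans, average at least three pause-free runs for each mouse and compare contused with laminectomy animals, two-sided. This check matters because the supporting evidence is limited to young males. If gait overlaps while Basso scores remain depressed, use Basso scores to judge the scan.

Otherwise, regress girdle support on the MRI value within the injured group. Then add walking speed, which itself changes paw support, and see whether the association remains.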